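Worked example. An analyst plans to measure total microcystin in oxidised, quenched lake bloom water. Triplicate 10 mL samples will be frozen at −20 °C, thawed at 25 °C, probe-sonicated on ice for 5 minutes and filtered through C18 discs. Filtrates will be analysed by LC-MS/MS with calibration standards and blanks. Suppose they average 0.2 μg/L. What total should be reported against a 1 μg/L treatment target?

Let me follow a microcystin molecule that starts inside a cell that survived oxidation. The oxidant has been quenched, so nothing much attacks it while it waits. Freezing and thawing damage the cell, and sonication finishes the job, releasing it into the water alongside the toxin that was already dissolved.

Would it survive that treatment? It is a robust cyclic peptide that tolerates freezing and a thaw at 25 °C. Probe sonication makes some radicals, but five minutes on ice, with lake organic matter and quencher competing for them, should cause modest losses at most. Turning 1 μg/L into 0.2 μg/L requires an 80% loss, and neither degradation nor incomplete lysis is likely to approach that.

Next, though, my molecule meets a C18 disc. Its hydrophobic Adda side chain binds to the alkyl surface, and in plain water there is no organic solvent to pull it off. This is exactly how microcystins are normally extracted from water, and 10 mL is far too little to expect much breakthrough from a properly wetted disc. The molecule stays on the disc, intact, while the liquid sent for analysis passes through. Retention could easily exceed 90%. An unconditioned disc might let more through, but unpredictably. Calibration standards injected directly and clean blanks would reveal none of this.

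I would therefore not report 0.2 μg/L as the total or claim that the target was met. It measures only what escaped the sorbent. For illustration, 90% retention would mean a true value of 2 μg/L, so the water could well exceed the target, and no valid total can be calculated from these filtrates. I would elute the discs with methanol and add that amount to the filtrate amount, or repeat using glass-fibre filters to clarify the lysate. In either case, I would carry a spike added before freezing through the whole procedure to establish recovery.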